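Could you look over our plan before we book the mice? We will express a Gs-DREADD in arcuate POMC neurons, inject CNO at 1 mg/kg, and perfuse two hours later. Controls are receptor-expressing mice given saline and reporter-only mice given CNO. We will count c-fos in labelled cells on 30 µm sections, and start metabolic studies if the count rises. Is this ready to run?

Most reviewers would ask about CNO's own effects, but your reporter-only group covers those. My concern is that the whole project hangs on one consequence several steps removed from the event you care about. Such a test passes only those responses that also complete the intervening steps.

People who study fungal mating meet this when they count colonies to measure cell fusion. Certain mutants fuse normally yet yield few colonies, probably because the fused cells stall or die.

Your receptor could likewise signal perfectly well without the cell going on to make c-fos. You would then underestimate activation and cancel the metabolic work for nothing.

This happens in the neighbouring AgRP neurons, for reasons that remain unknown. There, Gs activation can phosphorylate CREB and promote days of eating without detectably inducing c-fos, whereas Gq induces c-fos without a detectable increase in phosphorylated CREB (pCREB). Gs does induce c-fos in some cell types, so POMC neurons could go either way.

Before booking the full cohort, stain adjacent pilot sections for both markers, keeping your two controls. Score the percentage of labelled cells that are positive in each mouse. If pCREB rises specifically with receptor plus CNO, validate and power the study on it, and proceed even if c-fos stays flat.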